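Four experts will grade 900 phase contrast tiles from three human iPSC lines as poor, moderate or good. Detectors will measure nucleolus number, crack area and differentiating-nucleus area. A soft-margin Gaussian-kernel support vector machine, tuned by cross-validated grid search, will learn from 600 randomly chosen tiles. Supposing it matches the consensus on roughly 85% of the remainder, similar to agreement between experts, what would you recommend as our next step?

Imagine that we adopt this classifier and it disappoints six months later. What could our 85% have missed?

Overfitting is the first candidate, since a Gaussian kernel can draw very intricate boundaries. But we have 600 examples in only three dimensions, a soft margin and cross-validated tuning. More decisively, the 85% comes from 300 tiles outside training, so ordinary overfitting is already charged against it. Sampling uncertainty is roughly four points either way if tiles are independent, which leaves a useful classifier.

Now let's step back to the split. Random tiles can share a colony, dish or imaging session with training tiles, and all come from the same three lines. To inflate the score badly, the model would have to recognise those origins and use them to guess grades. With just three biologically motivated measurements, it has little opportunity, so I would expect modest optimism. A new microscope or line could still shift the detectors, and this split doesn't test that.

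One step further back are the labels. Experts and machine could agree perfectly about appearance while both missing an abnormal karyotype or poor differentiation potential. That would matter greatly if we used the grade to certify cells, but it doesn't undermine automating the visual inspection that experts already perform.

We can therefore accept the result as roughly expert-level morphological grading on this material. More elaborate modelling is unlikely to gain much against labels on which experts themselves disagree. Our next step is to freeze the detectors and classifier and run them alongside the experts on fresh cultures, including new lines and imaging days. Beforehand, we can cheaply hold out each existing line in turn and check how often poor tiles are called good. Staining a subset of the new cultures for OCT4 or TRA-1-60 will link the grades to cell state.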